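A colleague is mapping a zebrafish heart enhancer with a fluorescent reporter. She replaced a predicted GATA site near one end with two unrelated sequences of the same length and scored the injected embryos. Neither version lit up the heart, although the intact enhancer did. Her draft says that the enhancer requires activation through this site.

She should truncate past the site, removing its neighborhood too, before claiming that. Both replacements could create local damage that disables an otherwise sufficient remainder. If truncation also lowers expression, activating input is supported. If fluorescence persists, she should invert roughly 50–80 bp around the site, with and without a replacement. Activity in both supports local disruption, though evidence for such rescue is thin. Truncation might instead remove a real activator together with a repressor. Before dismissing activation, especially without rescue, she should mutate neighboring sites alone and with the replacement. Increased or restored fluorescence suggests a repressor.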